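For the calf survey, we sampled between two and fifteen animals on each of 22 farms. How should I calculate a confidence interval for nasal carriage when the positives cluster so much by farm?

Use a survey-style logit interval with farm as the cluster. In R's survey package, with carriage coded 0 or 1, run `d <- svydesign(ids=~farm, data=calves)` and then `svyciprop(~positive, d, method="logit")`. This allows for clustering and unequal sample sizes, using 21 degrees of freedom. If positives are few, use `method="beta"` for the more conservative Korn-Graubard interval.

That counts every sampled calf equally. To represent all calves on these farms, add weights equal to calves present divided by calves sampled on each farm.

A random-intercept logistic model is useful for risk factors, but its intercept describes a typical farm rather than overall prevalence.

Alongside the interval, report how many farms had positives and the design effect, which will help size the next survey.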